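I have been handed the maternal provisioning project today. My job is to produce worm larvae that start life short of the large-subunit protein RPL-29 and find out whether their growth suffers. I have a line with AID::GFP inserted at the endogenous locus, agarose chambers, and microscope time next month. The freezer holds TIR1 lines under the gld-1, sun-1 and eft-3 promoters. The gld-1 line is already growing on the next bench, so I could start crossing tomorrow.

The usual approach is to take any germline TIR1 line and raise the auxin until something happens, but extra auxin cannot be counted on to rescue the wrong driver. For RPS-26, gld-1p can leave hatchlings at normal levels even with 1 mM. Late oogenesis might replace protein lost in the distal gonad, though nobody has settled why.

So I will thaw sun-1p, which is also active in early embryos. I prefer it to eft-3p, which would hit the mother's soma too. Once tag and driver are homozygous, L4 mothers go onto 250 µM IAA for 24 hours at 25°C, with untreated sisters as controls.

That guidance comes from a single protein, so I must verify it for RPL-29. I will divide background-subtracted GFP by area at hatching and look for a 10-15% decrease, adjusting the dose only then.

Such a small deficit should mostly vanish during L1. I will therefore image fed, auxin-free larvae every 10 minutes and take the slope of log volume between 2.5 and 6 hours after hatching.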